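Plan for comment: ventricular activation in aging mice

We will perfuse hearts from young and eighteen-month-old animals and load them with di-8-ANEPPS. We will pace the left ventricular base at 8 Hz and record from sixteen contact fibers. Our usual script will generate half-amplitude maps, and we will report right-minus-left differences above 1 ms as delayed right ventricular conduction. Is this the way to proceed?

The preparation is fine, but the analysis could pass your 1 ms threshold on measurement error alone. Under these conditions, right ventricular upstrokes often consist of a rapid rise and a slower approach to the peak. The added height postpones the halfway point, and times at those sites average about 2 ms behind electrodes.

Please revise the plan as follows.

1. Acquire at about 10 kHz so that the phases stay distinct.
2. Inspect the upstrokes in both age groups and label the two-phase sites. Do not assume that the error cancels between groups, especially if older right ventricles are thickened.
3. Retime all sixteen channels using the Savitzky–Golay derivative peak. Expect about half the error to remain at labeled sites.
4. Compare the maps. A half-amplitude lag confined to labeled sites comes from the criterion.
5. Add unipolar electrograms at matching locations, timed at the steepest negative slope.

Report both optical maps, and replace the automatic threshold with a requirement for electrode confirmation of any 1–3 ms delay at two-phase sites.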